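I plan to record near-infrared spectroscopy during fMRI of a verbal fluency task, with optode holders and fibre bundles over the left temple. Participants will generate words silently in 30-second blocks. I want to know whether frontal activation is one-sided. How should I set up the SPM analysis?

Speech movement would worry most people, but your participants won't be speaking.

Consider instead how tissue qualifies for analysis. Whenever entry depends on being conspicuous, faint but real cases get scored as absent. Counting only visible organoids, for instance, misses cells that grow tiny clones, as replating apparently empty wells reveals.

SPM's default version of visibility is intensity above 80% of the global mean in every volume. Any dimming beneath your holders could remove left frontal cortex and push the answer rightwards.

I don't know whether your optical hardware does this. EEG equipment can, probably through its cables, leaving real cortex outside the mask and never tested. So scan a pilot with and without the holders and compare mean images. In the study, overlay individual and group masks on the anatomy. If dim but usable cortex is missing, refit with a lower intensity threshold and an explicit brain mask. Then compare homologous regions with matched coverage, checking their temporal signal-to-noise ratios first.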